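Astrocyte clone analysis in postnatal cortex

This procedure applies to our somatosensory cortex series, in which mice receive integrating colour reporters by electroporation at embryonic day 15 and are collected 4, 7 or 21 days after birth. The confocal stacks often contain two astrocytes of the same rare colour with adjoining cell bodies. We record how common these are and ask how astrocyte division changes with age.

Use Ki67 to report proliferation, and report adjoining sisters only as spatial arrangement.

1. Score sisters less than one nuclear diameter apart, about 6 µm in three dimensions, as doublets. Keep this cutoff fixed because it affects the count.
2. Calculate each animal's percentage of labelled astrocytes in doublets. Expect around 20% throughout, since later sisters disperse less and many apparently stay together.
3. Calculate the Ki67-positive percentage separately. It should approach zero by day 21, a decline that doublet counts would conceal.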